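Co-expression degradation assays are supposed to reveal whether one protein sends another for destruction. I've been reading that a target made from a very strong promoter can bind its destroyer and still survive, probably because the disposal machinery is overloaded. A weaker promoter lets the loss show.

What I take from this is that making plenty of something can conceal how the cell normally handles proteins.

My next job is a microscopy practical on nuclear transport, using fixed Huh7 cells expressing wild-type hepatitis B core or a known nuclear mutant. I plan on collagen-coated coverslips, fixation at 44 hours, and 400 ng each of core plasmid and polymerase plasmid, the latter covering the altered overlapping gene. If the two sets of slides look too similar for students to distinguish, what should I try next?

I too would be looking for a natural difference with one protein lavishly supplied, which is when differences tend to shrink. Mine is the helper, though, so weakening the protein that I'm watching would copy the wrong remedy. Excess polymerase tends to leave core in the cytoplasm, and I might discard a perfectly good demonstration mutant.

I'll first take polymerase below a fifth of the core mass: 50 ng against 400 ng, with 350 ng of empty vector. I'll add a set without polymerase, which should be the most nuclear. The slides could also match because wild type is nuclear, as it can be early or at low expression. So I'll check it across a few doses and times, then prepare pairs with matched dose, timing and antibody, and blot for comparable expression.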